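It is easy to mistake matching records for complete records. Ask which dairy herds receive important antimicrobials in feed, and mills and farmers may give you identical lists. Both can omit premixes bought from veterinarians, which you discover by opening the veterinarians' books.

Cell biologists can be caught too. Two stains for broken DNA may clear together in a mutant whose DNA is still broken, possibly because their common signalling pathway fails. You need a physical measurement of the breaks. Either way, useful confirmation must bypass the original weakness.

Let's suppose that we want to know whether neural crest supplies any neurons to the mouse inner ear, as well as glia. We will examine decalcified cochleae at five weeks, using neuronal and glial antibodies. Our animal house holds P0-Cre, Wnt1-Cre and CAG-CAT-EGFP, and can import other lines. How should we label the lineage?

The convenient design varies the trigger but keeps the recorder, so a recording failure would be duplicated. Our drivers would be like those two stains, with the reporter as their common pathway, and we might dismiss neurons that it simply cannot show.

For the ear, that is just a suspicion. It comes from the postnatal nose, where CAG-CAT-EGFP can label neighbouring cells but no receptor neurons with either driver, while P0-Cre with ROSA26-lacZ labels some. Even there, laboratories disagree. So import ROSA26-lacZ and compare the reporters under each driver. Unlike a physical assay, though, a second reporter is still indirect and needs validating. Before accepting unlabelled neurons, show that it recombines when your Cre acts, and that germline activation labels practically all cochlear neurons at five weeks.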